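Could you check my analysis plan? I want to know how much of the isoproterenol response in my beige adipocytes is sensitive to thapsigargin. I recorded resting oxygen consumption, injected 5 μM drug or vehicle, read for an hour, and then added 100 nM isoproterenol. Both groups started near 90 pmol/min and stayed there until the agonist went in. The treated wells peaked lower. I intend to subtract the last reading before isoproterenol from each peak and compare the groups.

A hasty percentage can count a rise in resting respiration as inhibition. That happens when thapsigargin lifts the rate before the agonist arrives, leaving a smaller step up to an unchanged peak. The response then has to be measured from the pre-drug rate.

Your wells held at about 90 pmol/min before and after the drug, as did the vehicle wells. Either baseline gives the same answer, so go ahead as planned.

Subtract each well's last pre-agonist reading from its peak, average within each group, and calculate:

Sensitive fraction = 1 − (mean increment with drug / mean increment with vehicle).

Do this for each independent culture, and report the spread alongside the full traces. The lower peak in your treated wells reflects a real fall in stimulated respiration.

The usual inhibitor controls apply before you attribute that fall to SERCA, the calcium pump that thapsigargin blocks. Check viability, test respiratory capacity with FCCP in parallel wells, and see whether SERCA2 knockdown also weakens the response.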